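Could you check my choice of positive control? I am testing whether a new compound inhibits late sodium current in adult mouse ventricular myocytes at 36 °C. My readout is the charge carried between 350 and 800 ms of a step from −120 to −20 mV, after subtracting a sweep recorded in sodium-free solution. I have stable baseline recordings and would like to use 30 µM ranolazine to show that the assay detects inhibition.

Ranolazine suits this assay. It misleads when the readout is mouse action potential duration, which it can lengthen at 30 µM despite inhibiting late sodium current, presumably by affecting other currents. You are holding the voltage fixed and isolating the sodium current by subtraction, so the balance of repolarizing currents does not enter your measurement.

Go ahead as planned. Record each cell before and during ranolazine, divide the subtracted charge by capacitance, and compare the change with time-matched vehicle recordings. Expect the charge to fall, and read a fall beyond rundown as inhibition.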